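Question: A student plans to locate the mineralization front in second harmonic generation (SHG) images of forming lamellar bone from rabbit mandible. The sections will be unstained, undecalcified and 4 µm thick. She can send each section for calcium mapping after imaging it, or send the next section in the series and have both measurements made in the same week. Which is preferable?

Model answer: The quicker option borrows a boundary from a different specimen. That works only if the differences between specimens are small compared with the feature of interest. Otherwise a real offset between two signals looks like poor alignment and gets adjusted away. Here she might slide the calcium edge onto the bright SHG edge, placing the front too far out.

She should map the section she imaged. Limited evidence from sheep indicates that deep osteoid, despite few fibrils, outshines mature bone over roughly 8 µm, perhaps because mineral attenuates SHG. Consecutive sections differ enough to confuse a band that narrow. In rabbit this is a suspicion, which she can test by keeping the surface signal unsaturated and registering the two images on osteocyte lacunae. If it holds, the brightest band should lie outside the calcium. Either way, she should take the front from the calcium map.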